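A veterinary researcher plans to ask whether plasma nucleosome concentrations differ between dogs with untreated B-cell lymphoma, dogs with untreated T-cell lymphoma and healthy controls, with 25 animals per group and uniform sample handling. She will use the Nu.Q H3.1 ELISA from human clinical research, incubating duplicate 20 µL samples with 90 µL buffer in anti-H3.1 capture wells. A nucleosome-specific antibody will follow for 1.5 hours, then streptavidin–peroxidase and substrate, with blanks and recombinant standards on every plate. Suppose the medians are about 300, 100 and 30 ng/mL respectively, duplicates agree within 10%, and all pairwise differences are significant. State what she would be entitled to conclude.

I start with what produces the colour: something must bind the anti-H3.1 well and also present a nucleosome epitope to the second antibody. Would a dog nucleosome do that in a human assay? Failure would require a difference at the epitopes, but H3.1 is essentially identical across mammals, and nucleosome structure is equally conserved. If canine material went unrecognised, I would expect readings near the blank in all groups, rather than a tenfold spread.

Could something else give the signal? Antibodies in plasma can bridge assay reagents, but they would have to do so in most lymphoma dogs, and differently by lineage, to create these medians. That seems unlikely. Leukocytes breaking down after collection release real nucleosomes, but uniform handling leaves little room for an artefact this large. Modest matrix effects might shift the absolute values against recombinant standards without reversing threefold steps.

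I think she can conclude that circulating H3.1-containing nucleosomes are higher in both untreated lymphoma groups than in healthy dogs, with medians about tenfold higher in B-cell and threefold higher in T-cell disease, and that the B-cell group is about threefold above the T-cell group. These are group differences in the population sampled. They don't establish that the nucleosomes come from tumour cells, that lineage rather than tumour burden explains the gap, or that the assay can diagnose or subtype an individual dog, since inflammation and other illnesses also raise nucleosomes.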